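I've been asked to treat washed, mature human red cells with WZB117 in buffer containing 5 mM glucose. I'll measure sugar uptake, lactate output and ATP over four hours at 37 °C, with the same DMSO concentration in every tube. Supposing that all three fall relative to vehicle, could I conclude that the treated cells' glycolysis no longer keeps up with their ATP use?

The obvious worry is solvent damage, but DMSO is matched throughout.

What gives me more pause is reading one pathway's role from a single drug. If two processes supply the same product and the drug slows both, the intended one takes all the blame. In activated human CD4+ T cells, WZB117 can depress respiration at 1 µM, about a hundredth of the dose that stops glycolysis. Reports vary, so in those cells I would check both rates across doses, knowing that none might be selective.

But that confusion needs a respiratory ATP supply to lose. Mature red cells have no mitochondria and make their ATP by glycolysis. If uptake, lactate and ATP all fall, I can conclude that glycolysis has slowed and is failing to meet demand. I'll run the drug and vehicle tubes as planned, with no oxygen measurements.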